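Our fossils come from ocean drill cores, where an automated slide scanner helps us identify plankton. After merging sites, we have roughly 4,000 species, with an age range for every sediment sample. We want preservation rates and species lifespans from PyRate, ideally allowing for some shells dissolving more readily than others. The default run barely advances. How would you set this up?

Switch to Gibbs sampling and leave out -mG, the option for lineage differences. Together they can yield convincing traces whose preservation rates conflict between replicates, whereas Gibbs alone tracks Metropolis-Hastings very closely. How often this affects core data is unknown, so make ten replicates, drawing one age per sample, and compare their rates in every time bin before combining them. Investigate large discrepancies with separate chains on the same ages. Acknowledge that this ignores differences in dissolution among species, and explore those using -mG with Metropolis-Hastings on smaller groups.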